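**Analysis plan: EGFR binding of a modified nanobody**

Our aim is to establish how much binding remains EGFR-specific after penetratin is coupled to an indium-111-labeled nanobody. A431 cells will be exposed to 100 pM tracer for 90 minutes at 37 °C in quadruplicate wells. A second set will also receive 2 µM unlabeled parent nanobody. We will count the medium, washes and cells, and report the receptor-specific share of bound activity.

A quick total-minus-blocked figure would assign every displaced count to EGFR and could overstate specificity. The parent nanobody may also compete away conjugate bound independently of EGFR, so that figure cannot be called conservative.

We will therefore add EGFR-knockout A431 cells, with and without blocker, keeping cell amount and all incubation settings the same. Unmodified tracer will go through all four conditions and should show little knockout binding and near-complete blocking on wild-type cells. Cold acid stripping will distinguish surface from internalized counts, each expressed as a percentage of input.

With D denoting total minus blocked binding, the reported share will be:

Specific fraction = (D on wild-type cells − D on knockout cells) / total on wild-type cells.

All four errors will enter its uncertainty. Should wild-type cells retain more under blockade than knockouts, we will titrate blocker on both and mark the result approximate.

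The formula is reasoned from scant evidence and remains unvalidated. Our knockout measurements will show whether it is needed, since a D of zero there restores the usual subtraction.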